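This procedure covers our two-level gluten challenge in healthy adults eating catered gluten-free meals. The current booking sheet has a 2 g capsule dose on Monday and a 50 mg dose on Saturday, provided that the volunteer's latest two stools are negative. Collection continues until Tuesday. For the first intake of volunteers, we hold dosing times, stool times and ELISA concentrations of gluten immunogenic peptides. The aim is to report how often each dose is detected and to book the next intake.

Two negative stools do not establish washout. After 2 g, excretion can stop for days and resume a week or more after ingestion, at concentrations resembling a fresh 50 mg dose.

1. Rebook the next intake with 50 mg first and about four days before the 2 g dose, because small doses clear sooner. After a normal diet or any gram dose, wait longer than a week and also require negative stools. Two weeks is cautious but untested.

2. Collect every bowel movement, homogenise it and assay at least two aliquots, since peptides may be unevenly distributed. Test urine alongside to flag fresh exposure, remembering that it can miss small doses.

3. Time each positive from every preceding dose to identify its possible sources. Use 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. These windows rest on thin evidence from capsules in healthy adults.

4. Attribute a positive only if it fits a single window. When a dose has positives only in an overlap, record "indeterminate, possible carryover", even after negatives. Note that the timing fits the new dose but delayed excretion cannot be excluded. Concentration rarely separates them.

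5. Report rates with indeterminate cases counted as detected and then as undetected, so readers see how much depends on attribution. For the first intake, the 50 mg window falls 5.5–8 days after the 2 g dose in everyone. State that this schedule cannot isolate the 50 mg dose.

6. To measure carryover under that schedule, give additional volunteers only 2 g, keeping the sampling times and two-negative rule. If c is their positive fraction during the later window and q is that of volunteers given both doses, true detection is p = (q − c)/(1 − c), assuming independence. This corrects the group rate without settling individual cases.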